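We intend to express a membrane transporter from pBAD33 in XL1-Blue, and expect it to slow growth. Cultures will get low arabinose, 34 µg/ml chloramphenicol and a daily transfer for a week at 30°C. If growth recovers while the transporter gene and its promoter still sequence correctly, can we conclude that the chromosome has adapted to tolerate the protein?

You would be passaging burdened cells, then locating their improvement by elimination. Prolonged growth enriches any heritable escape, including changes in parts assumed to be fixed. People tracking root bacteria get caught by such an assumption when a supposedly stable marker plasmid disappears during growth, making its host seem scarce.

Your unexamined part is the vector backbone. A change there could send you hunting for chromosomal tolerance mutations that do not exist.

In pSU8 and pSW vectors with burdensome inserts, 25–40 µg/ml chloramphenicol can select for IS10, which XL1-Blue carries, inserted just ahead of cat. The backbone gains 1.3 kb, the insert is preserved, and resistance probably rises. For your vector and a transporter, this is only a suspicion, but it is cheap to test.

Run parallel lines at about 10 µg/ml from transformation, if that suppresses untransformed cells. Compare starting and final plasmids by digest and by PCR across the cat promoter, sequencing any enlarged product. Then put the final plasmid into fresh XL1-Blue. If the plasmid is responsible, the improved growth should travel with it.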